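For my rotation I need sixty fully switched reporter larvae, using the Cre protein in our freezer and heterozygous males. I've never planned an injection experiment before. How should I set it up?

Assuming zebrafish and TAT-Cre, aim for 1 ng per egg, which is 1 nL of 1 µg/µL. Protein isn't replenished, so mRNA-sized doses are far too low.

Plan to inject about 240 eggs over two mornings, after a small pilot. With one insertion, half will be carriers. If roughly two thirds of those are healthy and fully switched, that gives you nearly eighty.

Check the Cre's concentration and buffer, and ask whether anyone has a working dose, since preparations and reporters vary. Otherwise, pilot 1 nL of 0.5, 1, 2 and 5 µg/µL, as your stock allows, with fifty eggs each plus uninjected and buffer-only controls. Dilute fresh in ultrapure water or the supplier's recommended buffer with 0.05% phenol red, and keep it on ice. Choose the dose giving the most healthy, fully switched larvae, then adjust your numbers.

The evening before, set up eight to ten males with wild-type females, using dividers. Release two pairs at a time so that eggs stay fresh. Calibrate your drop in mineral oil (1 nL is about 125 µm across), and inject into the cell within thirty minutes of fertilisation. A practice morning with dye alone is well worth it.

Keep fifty per dish at 28.5°C, removing dead eggs that afternoon and daily. Score at four days for uniform new colour and loss of the original, checking a few by PCR for the unswitched allele.

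If larvae are healthy but patchy, double the dose. Failing that, try codon-improved Cre mRNA (up to about 300 pg), or cross your males to ubiquitous Cre females, whose eggs already contain Cre.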